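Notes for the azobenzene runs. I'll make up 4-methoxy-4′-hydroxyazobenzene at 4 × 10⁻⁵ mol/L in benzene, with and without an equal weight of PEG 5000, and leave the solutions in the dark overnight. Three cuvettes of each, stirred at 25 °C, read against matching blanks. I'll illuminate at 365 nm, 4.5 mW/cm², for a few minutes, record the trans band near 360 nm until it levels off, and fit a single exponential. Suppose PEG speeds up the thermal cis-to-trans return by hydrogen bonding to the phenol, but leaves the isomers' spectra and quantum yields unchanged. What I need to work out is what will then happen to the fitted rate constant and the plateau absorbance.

I'll start with the balance under the lamp. Light drives trans to cis and back, while the thermal reaction only restores trans. In an optically thin solution, the observed rate constant is the sum of all three constants, and the steady cis fraction is the forward constant divided by that sum. Faster thermal return therefore means a quicker approach to a plateau containing more trans.

Could the ultraviolet light also be destroying dye? It would have to remove an appreciable fraction within minutes to compete with isomerisation. Azobenzenes isomerise far more efficiently than they decompose, the irradiance is modest, and neither benzene nor PEG absorbs appreciably at 365 nm. I can dismiss that, and recovery of the original spectrum in the dark would confirm it.

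My solution isn't optically thin, though. Assuming a 1 cm path and an absorption coefficient of roughly 25,000 L/(mol·cm), I get a starting absorbance near 1. Stirring evens out the composition, but the average light intensity still rises as the band falls, so the trace will be only approximately exponential. A sample retaining more trans also shades itself more, offsetting part of the added thermal rate. Taking a quantum yield near 0.1 and full illumination, I roughly estimate a photochemical rate of a few hundredths per second. Thermal return well below that would barely move the fitted constant, whereas comparable or faster return would clearly raise it.

So I expect PEG to give a higher plateau absorbance near 360 nm, a smaller drop from the same starting value, and a larger fitted rate constant, with the plateau the more sensitive indicator if the acceleration is slight. The larger constant would not mean that PEG improves photoisomerisation, and its increase need not equal the change in the thermal constant. To get that number, I'd switch off the lamp and fit the dark recovery.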